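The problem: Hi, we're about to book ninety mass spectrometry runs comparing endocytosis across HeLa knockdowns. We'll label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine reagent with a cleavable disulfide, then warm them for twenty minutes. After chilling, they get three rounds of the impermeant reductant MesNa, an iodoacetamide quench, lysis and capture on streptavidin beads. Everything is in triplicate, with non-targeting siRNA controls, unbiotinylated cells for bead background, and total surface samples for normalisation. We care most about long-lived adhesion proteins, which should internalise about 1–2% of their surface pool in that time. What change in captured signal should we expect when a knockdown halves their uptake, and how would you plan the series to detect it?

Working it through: The tempting answer is that half the uptake gives half the signal. That holds only if everything captured was internalised, so I need to consider what else reaches the beads.

Nonspecific binding is covered by the unbiotinylated cells. A knockdown could change surface abundance, but the total surface samples handle that. Leftover reductant could strip internal label after lysis, but iodoacetamide should prevent it. Recycling makes this a measure of net accumulation, which is still a useful comparison over twenty minutes.

What about surface biotin that survives MesNa? For these proteins, 98 to 99% of the label is still outside when stripping begins. Even if three rounds remove 98%, the remainder is about 2% of the surface pool, as large as the signal or larger. It is real biotin on the very same protein, so unbiotinylated cells cannot reveal it, and normalisation cannot remove it.

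If I take uptake as 1.5% and residue as 2%, the control reads 3.5% and the knockdown reads 2.75%. A true halving appears as a 21% drop. With 5% residue the drop is about 12%, and even with 1% it is only 30%. Reported residues vary between labs, with some finding almost none. I don't know the stripping efficiency here, and it may differ between proteins. Adhesion proteins tucked beneath cells or within junctions could be especially hard to strip. With variation of perhaps 15 to 20% between replicates, triplicates could easily miss the effect, and a knockdown that alters spreading could shift the residue and mimic one.

I'm confident the change will be smaller than 50%, and something like 10 to 30% seems plausible. Subtracting the residue would correct the average while leaving its noise, so I need its size before committing the instrument time.

I would hold the ninety runs and first compare warmed cells with labelled cells kept on ice and stripped identically, in triplicate, protein by protein. If the adhesion proteins rise far enough above that baseline for half the difference to be measurable, the series goes ahead with a matched cold, stripped sample for each knockdown. Otherwise, I would not book it for these targets.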